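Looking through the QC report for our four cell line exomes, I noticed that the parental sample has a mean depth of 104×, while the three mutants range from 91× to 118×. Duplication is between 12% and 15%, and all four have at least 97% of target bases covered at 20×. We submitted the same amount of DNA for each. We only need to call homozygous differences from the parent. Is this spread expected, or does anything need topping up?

That spread is expected, and nothing needs topping up. Equal DNA input doesn't give equal depth, because library yield, pooling and capture all vary a little. Duplication of 12 to 15% is ordinary for exomes, and 97% of targets at 20× is ample for homozygous calls.

I'd go ahead like this:

1. Call all four samples jointly, so you can distinguish a parental reference call from missing data.
2. Start with sites that have at least 10 reads and a genotype quality of 20 or more in both mutant and parent.
3. Keep variants with an allele fraction of at least 0.9 in the mutant. List those absent from the parent separately from those heterozygous in it, since loss of the remaining good allele can also cause a phenotype.
4. Compare normalised exon coverage with the parent, because small variant callers miss homozygous exon deletions.
5. Inspect the shortlist in IGV and confirm your favourites by Sanger sequencing.

If the mutants arose independently, an identical variant in all three was probably already in the parental population, whereas different hits in the same gene are a strong lead.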